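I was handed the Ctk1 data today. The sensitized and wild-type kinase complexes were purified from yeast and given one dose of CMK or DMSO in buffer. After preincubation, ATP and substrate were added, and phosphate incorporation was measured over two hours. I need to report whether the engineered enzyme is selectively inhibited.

Do two hours on one dose worry me? They would in liquid cultures, where activity can rebound within a cell cycle, probably through new kinase synthesis as drug disappears. There I would blot at 15 minutes, redose every 20–30 minutes, or spot dilute yeast on 10 µM CMK agar for days-long inhibition. But these tubes contain purified protein, so nothing can replace inactivated enzyme. I'll fit initial rates as usual and normalize each enzyme to its DMSO control. Labs disagree about behavior in cells, so I'll test that separately before extrapolating.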